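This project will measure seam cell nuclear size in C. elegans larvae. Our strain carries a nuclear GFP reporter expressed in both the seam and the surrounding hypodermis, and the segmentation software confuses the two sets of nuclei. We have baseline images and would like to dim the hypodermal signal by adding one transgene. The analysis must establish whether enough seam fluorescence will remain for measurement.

Fluorescence in adjoining worm tissues need not fall together when one expresses an RNA hairpin, even with systemic RNAi intact. We therefore predict a dim hypodermis and a bright seam. Assuming that both would go dark would rule out a workable design.

We will express an intron-spaced GFP hairpin from the hypodermis-specific dpy-7syn1 promoter in our existing background. Native dpy-7 is excluded because its weak activity in dividing seam cells might silence them directly.

A red co-marker will identify carriers. Each tissue's exposure will be fixed on non-carrier siblings, since lengthening it to find faint hypodermal nuclei could saturate the seam. For every larva, we will classify both signals as absent, reduced or unchanged. Size measurements will proceed only if carriers retain normal seam brightness.

This check will be repeated for each array and stage, because support for seam sparing is only qualitative and findings on spread differ among laboratories. Any seam dimming will prompt a retest in a sid-1 mutant, where recovery would indicate RNA transport and continued dimming would suggest promoter leakage.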